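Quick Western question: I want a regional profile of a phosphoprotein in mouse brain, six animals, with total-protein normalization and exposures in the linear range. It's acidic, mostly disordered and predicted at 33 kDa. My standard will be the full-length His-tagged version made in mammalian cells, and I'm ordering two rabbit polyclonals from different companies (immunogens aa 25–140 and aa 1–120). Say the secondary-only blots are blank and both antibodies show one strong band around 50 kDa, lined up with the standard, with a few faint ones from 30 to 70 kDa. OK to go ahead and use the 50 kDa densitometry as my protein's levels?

A 33 kDa prediction and a 50 kDa band don't trouble me in themselves. Acidic, disordered proteins often bind SDS poorly and migrate slowly, and your mammalian standard would show that this one can run there. Blank secondary-only blots would also exclude the secondary detecting mouse IgG heavy chain, an obvious alternative at that size.

Following the protein out of the brain, though, I can't assume it all arrives at that position. It could be cleaved, differently phosphorylated or otherwise modified, and regions may differ in that processing. The faint bands from 30 to 70 kDa could be such forms. If the strong band really is your protein, they are a minor share of the detected signal, and calling the measurement the 50 kDa form handles them.

But the endogenous protein could also be scarce, with those faint bands representing all of it and something else supplying the strong one. Brain has very abundant proteins around 50 kDa, including tubulins and GFAP, so weak cross-reactivity could dominate a lane. The standard shows that the antibodies recognize your protein when it is supplied and where that version runs. It doesn't identify what occupies the same position in a lysate.

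Agreement between two antibodies helps, but these immunogens share residues 25–120, which is most of each. Both rabbit sera could recognize the same epitopes and hence the same unrelated protein, regardless of supplier. Six animals, total-protein normalization and linear exposures would then give you a reproducible regional profile of the wrong thing. Peptide blocking wouldn't resolve this, since it also removes cross-reactive binding by those same antibodies.

The band may well be right, but I wouldn't assign it yet. Run knockout mouse brain beside wild type with both antibodies, using tissue that lacks the immunogen region. If the band disappears, go ahead and report it as the 50 kDa form. If it persists, even partly, don't quantify it, and use a band or antibody whose signal does vanish in the knockout.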